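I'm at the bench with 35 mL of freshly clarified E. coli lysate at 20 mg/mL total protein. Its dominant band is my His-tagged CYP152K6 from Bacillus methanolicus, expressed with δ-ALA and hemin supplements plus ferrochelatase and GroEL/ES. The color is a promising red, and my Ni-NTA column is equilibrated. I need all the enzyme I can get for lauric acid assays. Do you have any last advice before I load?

Stir in 14 mg hemin and incubate for 16 hours before loading, ideally at 4 °C away from light. That is 0.02 mg for each of your 700 mg of protein. Red lysate from a supplemented culture can still contain as much apoprotein as holoenzyme, and loading now forfeits this chance to fill it. Tomorrow, remove the precipitate, run your column and desalt. Expect about three-quarters occupancy and roughly 50% more holoenzyme. Those estimates rest on few enzymes, so first set aside a small untreated sample for comparing heme occupancy and activity.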